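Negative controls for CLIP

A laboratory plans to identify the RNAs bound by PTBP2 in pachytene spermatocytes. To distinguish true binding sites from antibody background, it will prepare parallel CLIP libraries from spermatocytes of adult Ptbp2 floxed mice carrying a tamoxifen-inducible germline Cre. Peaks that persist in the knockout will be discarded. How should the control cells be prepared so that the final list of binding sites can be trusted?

The filter works only if the control contains pachytene cells that lack PTBP2. Protein-positive cells contribute real peaks, which would then be wrongly discarded.

A long wait after induction does not guarantee a clean control. When Ddx4-CreERT2 removes Hnrnpa2b1, most spermatocytes are protein-negative two days after the final dose, the proper harvest time for those adults. Deficient cells undergo apoptosis, and by day 6 late pachytene is almost absent and most surviving pachytene cells carry the protein.

PTBP2 need not follow that timetable. Take two or three knockouts, with tamoxifen-treated controls, at 0, 2, 4 and 6 days after dosing. Label sections for PTBP2, SYCP3 and H1t, and stage them with peanut agglutinin. Record pachytene cells per tubule and the PTBP2-negative fraction at each stage, continuing later if depletion remains weak. Whole-testis blots cannot settle the date, as cell loss also lowers the signal.

Prepare the control libraries at the earliest point that yields sufficient, predominantly negative pachytene cells, after verifying depletion in an aliquot of each preparation.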